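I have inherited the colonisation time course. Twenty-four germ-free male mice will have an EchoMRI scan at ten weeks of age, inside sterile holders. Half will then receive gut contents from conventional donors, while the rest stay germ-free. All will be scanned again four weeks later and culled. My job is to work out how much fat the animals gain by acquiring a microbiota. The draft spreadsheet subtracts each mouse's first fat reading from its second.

The caecum will shrink between the two scans, and in only one arm. Full, it weighs around 3 g in a germ-free adult and around 0.5 g in a conventional one. EchoMRI seems to score a variable part of germ-free caecal contents as fat. These mice have just 2–4 g of real fat, so anything from a sliver to about half of a baseline reading could be spurious. Using each mouse as its own control won't cancel that. A colonised animal could lose false fat, gain real fat and appear unchanged.

Can I rescue the subtraction? Taking caecal weight off body weight never touches the fat reading, and the error is too erratic for a standard discount. Scanning carcasses without the caecum brings its own artefact, which can push conventional readings upwards.

So my primary outcome must be dissected fat, compared between arms at week four.

1. I'll keep the final live scan for lean mass, whose error is fairly even across groups.
2. At the cull, I'll weigh each mouse, then take out its full caecum and weigh that.
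3. I'll pass the coded carcass to a colleague who has seen neither the allocation nor the caecum. She will dissect and weigh interscapular brown, inguinal white and visceral white fat to fixed boundaries.
4. I'll compare each depot in grams, then fit depot mass = intercept + arm effect + slope × lean mass. Whole body weight is a poor covariate when about a tenth of it is caecum in one arm.
5. I'll plot final scanned fat against summed depots. Germ-free points sitting higher or scattering more would suggest interference.

That plot matters because the evidence for this artefact is narrow, covering young males on chow. I'll report the endpoint difference as an index of adiposity, since the depots leave some body fat uncounted.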